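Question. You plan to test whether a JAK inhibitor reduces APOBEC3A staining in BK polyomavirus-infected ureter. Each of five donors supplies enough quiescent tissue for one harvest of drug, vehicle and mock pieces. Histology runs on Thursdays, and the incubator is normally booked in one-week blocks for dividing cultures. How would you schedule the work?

Model answer. The booking routine suits faster material, and a cutoff fitted to prompt responders makes late starters look incapable. Touch-insensitive worms, which clump after washing, probably have their attraction to odours understated on a timetable made for normal worms.

Here the late starter is intact tissue. After one week, even vehicle pieces should be nearly blank, leaving no induction for the drug to reduce and wasting five donors.

APOBEC3 staining belongs to the cytopathic stage, and can still be scarce at day 14, when viral proteins are widespread. Book at least three weeks per donor, and time infection so that all arms are fixed at about day 21. Confirm that vehicle pieces are extruding infected cells, then compare arms in the adjacent virus-negative cells, where most staining lies.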